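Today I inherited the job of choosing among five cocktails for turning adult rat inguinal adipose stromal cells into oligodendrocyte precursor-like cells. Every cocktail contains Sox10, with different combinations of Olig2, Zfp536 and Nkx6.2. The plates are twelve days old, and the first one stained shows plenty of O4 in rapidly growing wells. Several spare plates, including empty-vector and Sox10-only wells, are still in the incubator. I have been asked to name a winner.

Choosing today could reward an incomplete cocktail, because Sox10 alone gives O4 and proliferation without full conversion. Converted cells first emerge at three to four weeks, so I will fix the spares at four and six.

I will stain for myelin-associated glycoprotein (MAG), which starting cells lack and which appears unusually early here. MBP, MOG, CNPase and O1 are already detectable, so they cannot decide this. With empty-vector wells setting the threshold, I will rank by 100 × MAG-positive, small-bodied, branched cells / intact nuclei, against Sox10 alone.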